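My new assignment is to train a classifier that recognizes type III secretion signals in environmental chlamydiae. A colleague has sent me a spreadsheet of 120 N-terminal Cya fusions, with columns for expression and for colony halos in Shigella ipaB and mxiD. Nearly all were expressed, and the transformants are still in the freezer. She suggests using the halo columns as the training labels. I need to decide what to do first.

I should have every halo-negative fusion retested in liquid culture before training. Colonies miss many real signals, and my model would learn those as negatives. I will request Cya blots of pellets and 25-fold concentrated supernatants from both strains, with cAMP receptor protein checking lysis and IpaD checking secretion. A new positive label requires a clear share released only by ipaB, corrected for concentration and compared with known secreted and non-secreted fusions. Traces from very abundant fusions stay negative, or I would be teaching the model expression level. Unresolved constructs stay out.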